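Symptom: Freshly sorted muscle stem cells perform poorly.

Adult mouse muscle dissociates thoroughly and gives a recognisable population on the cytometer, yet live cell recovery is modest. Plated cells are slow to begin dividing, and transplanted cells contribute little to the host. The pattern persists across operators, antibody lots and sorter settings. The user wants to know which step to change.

Likely cause: Warm enzymatic treatment has triggered p38 and JNK, harming the cells upstream of the sorter. Later cooling does not undo this.

Remedy: Suppress both kinases from the outset and shorten the incubation.

1. Make up buffers that day with 10 µM SB202190 plus 2.5 µM SP600125 as full strength. The pair works better than either alone.
2. Drop dissected muscle into one-tenth strength.
3. Digest at full strength for 20 minutes at 37 °C.
4. Remove the upper phase to ice-cold, full-strength buffer. Treat the remainder with fresh digestion solution for 20 minutes more, then pool.
5. Maintain full strength for lysis, staining, sorting and collection, and one-tenth for washes.

Verification: Relative to vehicle alone, viability, yield per gram and CD34 brightness should increase, while phospho-HSP27 and phospho-c-JUN should decrease. Fos induction and an early fall in PAX7 protein occur even when the treatment works. If too few cells are released, use a time course to find the shortest adequate digestion.

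Exceptions: Leave the drugs out when investigating stress signalling, and fix muscle before dissociation to measure true quiescence.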